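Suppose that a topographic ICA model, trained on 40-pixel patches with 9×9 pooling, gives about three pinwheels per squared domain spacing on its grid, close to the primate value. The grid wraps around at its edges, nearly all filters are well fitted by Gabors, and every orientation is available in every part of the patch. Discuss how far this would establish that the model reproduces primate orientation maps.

Model answer. Miscounting at the borders can be dismissed, because a wraparound grid has none.

More important is that the two findings come from different spaces: clustering from the grid, and coverage from the image. Properties checked separately need not hold together, and grouping in one space is assured of carrying over to another only when a smooth, one-to-one mapping links them.

In primates, retinotopy supplies that link. In topographic ICA it holds only over short stretches, so remote grid domains with conflicting orientations can share an image location. The resulting mixture has excellent coverage. Both findings are thus compatible with a model that has no visual-space domains, which is the expected outcome for the standard algorithm.

The claim is not established until position and orientation are tested jointly, with each unit placed at its fitted receptive-field center. For K = 4, 5 and 6 orientation classes, bin each class's M centers into B ≈ M equal bins. Compute D = Σ p log(pB) from the bin fractions p, and find its percentile among 10,000 sets of M uniformly random points. An unremarkable or low D weighs against the claim, whatever the pinwheel density. A high D could merely reflect uneven placement of all centers, so compare it with shuffled orientations before accepting domains.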